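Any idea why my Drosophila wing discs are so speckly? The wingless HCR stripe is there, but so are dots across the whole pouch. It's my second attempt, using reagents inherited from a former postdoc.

My best bet is aggregated or poorly folded hairpins, given the inherited reagents. Run a few discs without probes, and a few without probes or hairpins.

- If dots need only hairpins, spin the stocks, heat h1 and h2 separately at 95°C for 90 seconds, and cool for 30 minutes in the dark before mixing. Replace them if dots persist.
- If dots need probes, halve the probe concentration and wash four times for 15 minutes at 37°C in fresh, prewarmed wash buffer. Reorder the probes if that fails.
- If dots appear with neither, suspect autofluorescence or debris, so filter the buffers and use fresh fixative.

Check larval age too, because wingless is expressed more broadly in younger pouches. Wandering third instars give the cleanest stripe.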